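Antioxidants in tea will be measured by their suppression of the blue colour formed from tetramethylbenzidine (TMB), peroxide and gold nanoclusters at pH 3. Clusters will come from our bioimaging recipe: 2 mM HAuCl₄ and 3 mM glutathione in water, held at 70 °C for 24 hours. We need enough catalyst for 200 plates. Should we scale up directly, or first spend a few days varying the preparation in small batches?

Scaling up would lock in choices made for a different application. A process tuned to one measure of quality may be badly placed on another, and making more merely multiplies the inefficiency.

Here the imaging recipe leaves growth at roughly pH 2, while your plates consume catalytic activity. You would spend far more gold than necessary, since these clusters work about 30 times faster on TMB when grown at pH 10. The cause is uncertain and higher values are untested, so take the small-batch route and vary pH.

1. Prepare 1 mL reactions, leaving one unadjusted.
2. Before heating, dose the others with 1 M NaOH, centring on 14 µL, which should give about pH 10. Measure each.
3. Heat, purify and compare initial 652 nm slopes at equal gold, all at pH 3.
4. Scale up the fastest, confirming its pH again before heating.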